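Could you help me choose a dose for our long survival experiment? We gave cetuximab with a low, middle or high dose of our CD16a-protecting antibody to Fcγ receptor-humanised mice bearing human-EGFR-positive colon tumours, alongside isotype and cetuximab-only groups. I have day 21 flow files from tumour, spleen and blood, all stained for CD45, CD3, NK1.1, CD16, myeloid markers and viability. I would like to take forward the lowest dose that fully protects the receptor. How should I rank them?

Most people would start by ranking doses on tumour NK cell CD16a, since that is where killing happens. That could select your weakest dose. An effective combination can lower CD16a on tumour NK cells and macrophages, probably through changes in synthesis or internalisation that continue when cleavage stops.

Rank them on your blood files instead.

1. Confirm that your staining clone does not compete with the blocker, because competition would penalise higher doses.
2. Gate live CD45⁺CD3⁻NK1.1⁺ singlets without myeloid cells, and calculate each mouse's CD16a⁺ percentage against a fluorescence-minus-one control.
3. Check that cetuximab alone falls clearly below isotype. Without that loss, these data cannot rank protection.
4. Using group means, calculate the fraction rescued at each dose as (combination − cetuximab) / (isotype − cetuximab), with a confidence interval.
5. Take forward the lowest dose at which rescue levels off near one.

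The contrast between blood and tumour has been seen in only one model at one time point. Blood rescue also does not establish the best dose for survival, so keep a higher dose in that experiment if you can.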